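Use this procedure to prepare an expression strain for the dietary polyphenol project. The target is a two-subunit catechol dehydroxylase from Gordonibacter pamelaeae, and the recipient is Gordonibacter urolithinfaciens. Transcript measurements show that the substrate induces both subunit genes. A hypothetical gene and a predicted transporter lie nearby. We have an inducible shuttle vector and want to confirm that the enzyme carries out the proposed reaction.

Eggerthella-type dehydroxylases need their own accessory genes when moved into Gordonibacter, which calls for cloning whole clusters. This target is a two-subunit Gordonibacter-type enzyme, a kind that has been expressed without such sets, so ordinary cloning is appropriate.

1. Place both subunit genes behind the inducible promoter, because together they encode the enzyme. Leave out the neighbors.
2. Induce anaerobically and add substrate. Treat an empty-vector strain identically, because the host has dehydroxylases of its own.
3. Quantify product by LC–MS/MS, since conversion above that background establishes activity.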